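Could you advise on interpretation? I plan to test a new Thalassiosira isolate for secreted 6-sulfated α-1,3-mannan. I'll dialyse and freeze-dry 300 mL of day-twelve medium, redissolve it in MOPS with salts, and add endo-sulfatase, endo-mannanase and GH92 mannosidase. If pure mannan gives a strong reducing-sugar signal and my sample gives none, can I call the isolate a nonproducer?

No. Your control and your sample would offer the enzymes different surroundings, and anything carried along with a sample can block a reaction that runs well without it. In sequencing preparation, the enzyme mix USER II cuts free adapter readily but barely cuts the product in a finished, heated ligation until that is purified, probably because of some unidentified carryover.

Your carryover is every other polymer that dialysis retains, so a real producer could look empty. Active enzymes can fail outright on such exudate. Fucans or similar glycans may be responsible, though nobody knows. You could only report "inconclusive".

Put the medium through anion exchange first. With a new isolate, collect salt steps up to 2.5 M NaCl, find the mannose-rich fractions by acid hydrolysis, and desalt them. Accept a negative only if spiked mannan responds as well there as in buffer. And don't switch to a free-mannose kit without adding an exo-acting sulfatase, since your digest yields mostly mannose-6-sulfate.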